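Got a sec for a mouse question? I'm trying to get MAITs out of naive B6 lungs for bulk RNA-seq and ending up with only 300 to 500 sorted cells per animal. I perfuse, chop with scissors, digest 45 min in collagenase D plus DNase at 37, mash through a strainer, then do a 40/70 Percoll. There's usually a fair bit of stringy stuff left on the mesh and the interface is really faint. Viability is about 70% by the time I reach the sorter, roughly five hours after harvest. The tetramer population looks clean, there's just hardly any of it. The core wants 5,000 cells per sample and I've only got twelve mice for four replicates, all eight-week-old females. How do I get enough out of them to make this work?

Pool three mice per replicate, improve the digest and drop the Percoll. Pooling currently gives you 900 to 1,500 cells, and naive B6 lungs hold only a few thousand MAITs each, so 5,000 will be borderline. Ask the core now about low-input SMART-seq, which handles 500 to 1,000 cells.

- The stringy residue suggests incomplete digestion or released DNA. Mince to 1 mm and shake each lung for 45 minutes at 37°C in 3 mL with 1 to 2 mg/mL collagenase D and 100 µg/mL fresh DNase I, without EDTA. Use a gentleMACS if available.
- The faint interface suggests gradient losses too. Use brief red cell lysis instead, or pellet through 40% Percoll alone if debris slows sorting.
- Five hours costs viability. Aim for three, keeping cells cold after digestion except for tetramer staining. Injecting ARTC2-blocking nanobody before harvest can also limit NAD-induced death.

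Pilot on one or two spare B6 mice, splitting each digest with and without Percoll and counting MAITs with beads. If both halves are poor, work on the digest.

Sort straight into the core's lysis buffer, and use the same library method for all four pools. I'd avoid expanding MAITs with 5-OP-RU plus a TLR agonist, because you would lose the naive transcriptome.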